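A disappointing number can mean that the preparation threw the target away. I've been reading about Bacillus on seedling roots, where clumping strains form thick coats that mostly come off in the rinse. Their colony counts look unimpressive, and no amount of sonicating the washed root brings back cells that are already down the sink.

What I take from this is that working harder on one fraction is useless when the loss lies in another. That bears on my next job.

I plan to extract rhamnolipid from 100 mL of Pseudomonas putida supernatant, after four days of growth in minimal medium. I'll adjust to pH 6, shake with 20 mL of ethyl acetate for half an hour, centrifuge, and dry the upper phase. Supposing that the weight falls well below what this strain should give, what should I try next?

I'll be judging everything from one selected layer, and selection lowers the total whenever the target collects somewhere else. My first impulse would be to extract the water again, but that resembles sonicating the washed root. Even at pH 6, over 98% leaves the water. The counterpart of the rinse is the interphase between the liquids, probably protein with product caught in it. Ignoring it, I could end up blaming a healthy culture.

Gentler handling helps with roots, but my control is pH. I'll take fresh supernatant to 3.0, where the interphase is slight, and no further, since excess acid builds it up again. I'll measure starting, aqueous and organic masses by HPLC, and the shortfall should estimate what the boundary holds. If a layer persists, I'll extract triplicates at pH 2, 3, 4 and 5, and adopt whichever puts the most into the solvent with the cleanest boundary.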